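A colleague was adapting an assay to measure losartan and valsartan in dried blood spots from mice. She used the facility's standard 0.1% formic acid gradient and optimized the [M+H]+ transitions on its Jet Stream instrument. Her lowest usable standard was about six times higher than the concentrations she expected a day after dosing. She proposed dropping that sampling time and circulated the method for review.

Before dropping those samples, replace the formic acid with 1 mM ammonium fluoride. Most sartans can gain around tenfold on this source, enough to close your gap. Inject replicate, nonsaturating standards with each additive, flushing between them and widening the retention windows. Divide mean fluoride area by mean formic acid area, then confirm a signal-to-noise ratio of 10 for the weaker transition at your target level in blood extract. Test both drugs, because the benefit is class-specific, varies among sartans, and has support from only one laboratory.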